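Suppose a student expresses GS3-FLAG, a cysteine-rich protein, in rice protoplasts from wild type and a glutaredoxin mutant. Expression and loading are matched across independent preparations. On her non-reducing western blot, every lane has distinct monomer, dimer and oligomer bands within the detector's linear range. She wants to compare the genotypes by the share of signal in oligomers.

Question 1. When can a non-reducing blot conceal a difference in oligomerization, and is this such a case?

It can do so when every sample runs entirely as oligomers. The oligomer share is then at its maximum everywhere, and the samples should be compared after identical partial reduction. Her lanes already contain monomer and dimer, so the share is free to differ between genotypes and that problem doesn't apply.

Question 2. What should she calculate?

She should subtract background, measure the three regions in each lane, and calculate oligomer/(monomer + dimer + oligomer). Each independent preparation supplies one value. Dividing by the sum expresses the oligomer as a share of all the tagged protein detected in that lane.

Question 3. How should she reach her conclusion?

The ordinary non-reducing gel is the right assay for these mixtures. A consistently higher fraction in one genotype means that its extracts contain a larger share of oligomer. She should plot the values from this blot by genotype and report the difference with its confidence interval.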